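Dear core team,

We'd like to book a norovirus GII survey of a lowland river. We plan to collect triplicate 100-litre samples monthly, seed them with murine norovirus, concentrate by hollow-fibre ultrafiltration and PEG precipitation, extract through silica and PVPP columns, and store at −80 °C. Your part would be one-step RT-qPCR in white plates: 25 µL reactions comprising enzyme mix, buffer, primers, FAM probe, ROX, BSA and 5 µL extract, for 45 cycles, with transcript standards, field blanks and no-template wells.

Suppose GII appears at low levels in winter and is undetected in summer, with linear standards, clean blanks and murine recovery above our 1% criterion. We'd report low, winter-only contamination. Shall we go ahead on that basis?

Thank you for the details. Your winter detections should be credible, since clean blanks argue against contamination and a winter peak is biologically plausible. Storage at −80 °C is also unlikely to create a seasonal pattern. The harder claims are that levels are low and that the virus is absent in summer.

Virus concentrated from 100 litres travels with humic substances and algal polysaccharides, which ultrafiltration and PEG can also concentrate. In summer, low flow and algal growth may increase that burden. Whatever survives extraction then makes up part of a fifth of the reaction volume, where it can inhibit reverse transcription and amplification or quench fluorescence. PVPP and BSA reduce this risk without showing that it has gone. ROX only normalises the optical signal, and transcript standards in clean solution never encounter the river extract.

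The murine virus does encounter it, so your control rules out complete failure. However, a 1% criterion accepts up to a hundredfold loss of signal. As an illustration, recoveries of 30% in winter and 2% in summer would both pass, yet that fifteenfold difference could turn an unchanged low concentration into non-detection. The murine assay also uses different primers, usually on a far more abundant target, so it may tolerate inhibition that erases a few GII copies.

We would go ahead with the survey, with two changes. First, let us add a modest, known amount of GII transcript to separate aliquots of each extract and compare it with the same spike in water, diluting and retesting any that are inhibited. Second, report each sample's actual recovery and resulting detection limit, describing summer samples as below that limit. We are fairly sure that the current criteria alone cannot support low, winter-only contamination, although comparable sensitivity across seasons would support a real winter peak.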